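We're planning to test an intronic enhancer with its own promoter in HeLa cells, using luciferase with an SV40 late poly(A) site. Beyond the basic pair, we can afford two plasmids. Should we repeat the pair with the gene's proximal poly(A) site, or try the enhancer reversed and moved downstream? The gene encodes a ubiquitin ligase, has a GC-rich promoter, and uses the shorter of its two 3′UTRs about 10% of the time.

Look at what stays constant if you only move the enhancer: every construct finishes its RNA at nearly full efficiency. You can't detect a gain in a step that has no headroom. Your 10% suggests that the natural proximal site has plenty, but SV40 has almost none, so every placement could read negative for an enhancer that works.

Take the first option. Although examples are few, an enhancer can produce more mature mRNA by improving weak-site cleavage without increasing transcription. Swap all of the SV40 site for roughly 100 bp around the proximal one, retaining the elements on both sides, and transfect the four plasmids in equimolar amounts. If the enhancer helps only the proximal version, check for reduced read-through by qPCR. Then perturb the enhancer in the genome and measure isoforms too, because total mRNA may hardly move.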